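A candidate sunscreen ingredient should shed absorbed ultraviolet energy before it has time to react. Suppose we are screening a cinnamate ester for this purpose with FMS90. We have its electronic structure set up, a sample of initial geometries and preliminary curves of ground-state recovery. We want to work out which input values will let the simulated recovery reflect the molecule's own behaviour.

Increasing omax to converge the basis seems natural, but it overlooks how children are accepted. Recovery requires ground-state children to receive amplitude. Let A be a child's absolute overlap with its parent at spawning, and B its largest absolute overlap with existing functions after back-propagation. FMS90 demands A > omax and B < omax, hence

B < omax < A.

Choosing 0.9 therefore excludes children with A ≤ 0.9, while 0.1 excludes those with B ≥ 0.1. Both can artificially delay recovery. Use 0.4–0.6, and, since those bounds are empirical, confirm that recovery is stable across them.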